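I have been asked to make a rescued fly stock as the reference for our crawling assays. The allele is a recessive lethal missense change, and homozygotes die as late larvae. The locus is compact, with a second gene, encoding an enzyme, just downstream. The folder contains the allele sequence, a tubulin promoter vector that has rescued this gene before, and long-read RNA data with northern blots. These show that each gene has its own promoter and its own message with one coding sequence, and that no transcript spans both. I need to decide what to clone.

Most people would start by putting a wild-type copy of the mutated gene behind the proven promoter. Is there any reason for me to do more?

There would be if the two proteins were translated from one message. A point mutation in one coding sequence can then lower both products, perhaps by changing the stability or translation of their shared RNA. Replacing only the named gene could leave me with flies that survive but crawl poorly, so I would supply both genes intact and blot for the second protein.

Here, though, the long reads and northerns show separate messages. The missense change is not in the RNA that makes the enzyme, so that route to a second deficiency is absent. The ordinary single-gene construct is the right choice.

I will clone the wild-type coding sequence into the tubulin vector, verify it, and cross the insertion into the mutant background. Then I will count rescued homozygotes, score every emerging adult, and compare larval crawling with background-matched wild type, as I would for any new reference stock.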